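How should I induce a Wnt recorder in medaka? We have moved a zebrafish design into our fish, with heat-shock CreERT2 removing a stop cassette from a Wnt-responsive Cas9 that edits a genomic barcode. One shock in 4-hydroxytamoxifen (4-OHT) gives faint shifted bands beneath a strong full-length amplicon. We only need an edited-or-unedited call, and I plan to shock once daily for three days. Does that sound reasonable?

I would try many closely spaced pulses. Although excision is permanent, each shock probably provides CreERT2 for too little time to recombine many cells. In zebrafish, expect about a fifth of barcodes edited after one shock, little more after three distant ones, and around four fifths with cycling, without an obvious survival cost.

Start from the zebrafish schedule:

1. Shock at 8 hours post-fertilization for 35 minutes at 37°C, then hold overnight in 10 µM 4-OHT at 28.5°C.
2. At 24 hours, load one embryo per PCR tube in 100 µl of medium containing 10 µM 4-OHT.
3. Program 16 thermocycler repeats of 37°C for 25 minutes and 28.5°C for 45 minutes. Leave the lid unheated and renew the solution after four repeats.
4. Near 48 hours, transfer to dishes of the same solution for four hours, then rinse.

Support for this is slim even in zebrafish, and medaka develop more slowly, so match stages and pilot it. Sequence against single-shock siblings and siblings cycled without drug, and track survival through hatching. Cycling enlarges deletions, so keep small products during cleanup.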